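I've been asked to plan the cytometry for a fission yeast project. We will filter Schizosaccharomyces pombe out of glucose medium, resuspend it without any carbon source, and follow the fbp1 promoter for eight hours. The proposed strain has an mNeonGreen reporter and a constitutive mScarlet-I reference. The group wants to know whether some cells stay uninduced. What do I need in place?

A two-colour ratio reports on a promoter only while the treatment leaves the two fluorophores comparably readable. In the budding yeast BY4741, sudden carbon withdrawal breaks that condition: constitutive mNeonGreen goes dim and uneven, and mScarlet-I holds up. I don't know whether pombe does the same, but if it does, I could count faded cells as uninduced.

So I need a strain with both proteins under matching constitutive promoters. I'll starve three cultures, return identically washed controls to ample glucose, and inspect single-cell distributions before the shift and at 4 and 8 hours. That will reveal a distortion, though not its cause.

My fallback is red fluorescence over cell size, since size follows constitutive expression. People have used it in budding yeast without benchmarking its accuracy against the ratio.

If green/red stays a single tight peak where it began, I'll keep the proposed strain. If red loses its relationship with size, I'll reject both readouts. If green alone suffers, I'll make fbp1-driven mScarlet-I the only red protein, confirm induction with a known stimulus, and divide each singlet's red height by its forward-scatter height.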